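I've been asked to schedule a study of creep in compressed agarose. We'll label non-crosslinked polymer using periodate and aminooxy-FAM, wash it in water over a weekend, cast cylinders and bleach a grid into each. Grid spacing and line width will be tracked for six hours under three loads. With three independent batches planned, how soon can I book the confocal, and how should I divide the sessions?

Before counting sessions, I notice that we're using a label's position to stand for a material's position. That holds only for attached label. Where a matrix is slow to part with the unattached kind, washing leaves a population that can still move about inside.

Here that population would be unreacted FAM, probably retained by the agarose network. A weekend won't clear it, since even weeks in water may not. It would diffuse into the bleached lines, fading and broadening them under no load at all. I'd lose my landmarks or overestimate rearrangement of the gel, and three batches washed alike would simply repeat the error.

The calendar therefore needs a different cleanup. On the first day after coupling, I'll rinse each 150 mg of polymer, dissolve it in 20 mL DMSO for about 90 minutes, precipitate it with acetone and leave it overnight in 200 mL acetone. On the second, I'll rinse with water and acetone and start two days of drying. That should leave no detectable mobile dye.

The first booking, on day four or five, will be for photobleaching recovery in unloaded, recast gel: several spots per batch, one run of 1–2 hours, and a water-washed positive control. Loading sessions go in the following week, leaving time to repurify any batch whose spots refill.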